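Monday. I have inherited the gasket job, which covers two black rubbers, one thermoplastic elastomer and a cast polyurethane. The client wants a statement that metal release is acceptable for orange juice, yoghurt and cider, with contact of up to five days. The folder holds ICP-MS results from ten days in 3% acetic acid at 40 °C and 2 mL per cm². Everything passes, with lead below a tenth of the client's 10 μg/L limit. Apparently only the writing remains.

These numbers let me sign for the juice. To stretch them to yoghurt and cider, I would have to assume that acid always extracts the most metal, and with elastomers it doesn't. Could the tenfold margin save me? No, because lead can come out over a hundred times higher in 50% ethanol, and nickel can jump too. Metals bound in organic additives might explain that, though it is unproven.

So I need fresh replicates of all four materials in 50% ethanol, at the same ratio and temperature, with their own blanks and quantification limits. An overnight soak is tempting, but lead can be invisible at one day and fail at ten. I'll wait the ten.

Afterwards I'll spike with ruthenium, dilute tenfold with 3.5% nitric acid, sonicate off the ethanol at 70 °C for 90 minutes, top up and measure.

My table will show both liquids for every element, with the greater value deciding. Any costly failure gets checked in the real food. Today I'll tell the client that yoghurt and cider remain untested.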